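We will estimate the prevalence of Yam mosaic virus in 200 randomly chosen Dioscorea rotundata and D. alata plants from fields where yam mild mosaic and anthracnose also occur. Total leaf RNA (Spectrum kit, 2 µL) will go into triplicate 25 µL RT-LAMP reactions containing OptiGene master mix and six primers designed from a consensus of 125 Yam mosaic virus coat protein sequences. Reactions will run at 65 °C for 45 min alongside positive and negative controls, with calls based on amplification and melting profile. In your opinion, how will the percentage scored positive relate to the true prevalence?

The percentage scored positive should closely track true prevalence, since sampling is random and RT-LAMP on purified RNA is sensitive.

Cross-reaction could inflate the figure, while divergent isolates could escape detection. However, Yam mild mosaic virus is a distinct potyvirus, unlikely to match the eight regions these primers recognise, and the anthracnose fungus is unrelated. Melting profiles help exclude nonspecific products. A substantial undercount would require a common local variant mismatched at critical primer ends, which a design drawn from 125 sequences makes unlikely.

The straightforward expectation therefore holds. The main uncertainty is sampling error, at most roughly seven percentage points either way with 95% confidence.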